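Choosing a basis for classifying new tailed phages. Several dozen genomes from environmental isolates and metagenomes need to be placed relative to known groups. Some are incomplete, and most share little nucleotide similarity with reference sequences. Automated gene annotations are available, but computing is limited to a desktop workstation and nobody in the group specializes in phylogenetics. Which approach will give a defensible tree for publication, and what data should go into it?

Use a whole-proteome tree for placement, supported by protein phylogenies within each group, because proteins retain signal when nucleotide similarity has gone.

1. Check completeness with CheckV and reannotate consistently with Pharokka.
2. Submit complete and nearly complete genomes to the ViPTree web server, and add their closest ICTV-classified relatives.
3. For each group, align shared single-copy proteins, such as large terminase, portal and major capsid, with MAFFT. Automated labels can be wrong, so if two genes in a genome share a marker's name, choose by gene context and HHpred. Trim with trimAl and run IQ-TREE with model selection and 1,000 ultrafast bootstraps, trusting support of 95 or more. Concatenate only genes whose trees broadly agree.
4. Place incomplete genomes provisionally using whichever markers they carry, or vConTACT2 if they have none.
5. Apply VIRIDIC to complete genomes, using 95% similarity for species and 70% for genera.

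Avoid a single marker tree spanning everything, as its deep branches will be unreliable.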